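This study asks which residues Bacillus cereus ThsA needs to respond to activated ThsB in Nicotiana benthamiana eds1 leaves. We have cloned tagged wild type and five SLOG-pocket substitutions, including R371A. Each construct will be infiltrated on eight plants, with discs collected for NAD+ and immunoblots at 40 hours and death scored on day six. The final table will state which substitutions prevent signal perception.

The primary comparison will be each mutant against wild type, both without ThsB, paired within leaves at comparable protein levels. Testing only with ThsB would confuse retained sensing with autoactivity, because the pocket's domain apparently also restrains the NADase. Mutants that deplete more NAD+ unaided will be classed as gain-of-function, even if tissue survives. We will assign "signal-blind" only where baseline activity is not elevated and active ThsB causes no further loss. Readings near the assay floor will be repeated at lower expression. ThsA N112A will provide the inactive reference.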